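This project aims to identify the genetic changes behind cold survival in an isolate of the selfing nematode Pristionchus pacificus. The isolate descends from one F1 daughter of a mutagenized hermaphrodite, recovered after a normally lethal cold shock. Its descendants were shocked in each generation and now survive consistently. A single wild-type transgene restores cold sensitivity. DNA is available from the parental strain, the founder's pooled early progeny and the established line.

Selfing under selection can remove a mutation that the founder needed. Two recessive loss-of-function alleles may protect an F1 together, after which one becomes fixed and sufficient while the other, in an essential gene, disappears. Stable inheritance and single-gene rescue will therefore not be accepted as a complete explanation.

The primary analysis will compare the early progeny's sequence with the parent's. We will retain heterozygous and homozygous protein-altering and splice variants, with no narrow allele-fraction window and no exclusion of essential genes. Absence from the established line will not disqualify a candidate.

Mapped candidates will be tested by genome editing, because RNAi is unreliable in this species. The leading allele will be assayed in one and two copies, and the search will end if one copy reproduces the founder's survival. Otherwise, large cohorts of double and single heterozygotes will receive the original shock. Survival confined to doubles will count as support for an interaction. We require this test because evidence for partner loss is slight and comes from C. elegans. Lethal alleles will be maintained through genotyped carriers.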